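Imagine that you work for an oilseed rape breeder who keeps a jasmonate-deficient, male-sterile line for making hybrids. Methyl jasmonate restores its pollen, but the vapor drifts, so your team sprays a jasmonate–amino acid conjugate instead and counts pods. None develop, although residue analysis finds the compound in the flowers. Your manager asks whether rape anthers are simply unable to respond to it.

You cannot tell yet. In Arabidopsis, even the natural hormone JA-Ile essentially fails as a spray, while methyl jasmonate succeeds. Conjugates probably struggle to reach anthers sealed inside buds, and residue somewhere in a flower does not show otherwise. We cannot assume that rape behaves identically, so check by spraying JA-Ile with the candidate's dose, formulation and timing. If both fail, you have an ineffective spray and an unanswered biological question. Find a route by which JA-Ile repeatedly restores pods, and only then judge the candidate by that route.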